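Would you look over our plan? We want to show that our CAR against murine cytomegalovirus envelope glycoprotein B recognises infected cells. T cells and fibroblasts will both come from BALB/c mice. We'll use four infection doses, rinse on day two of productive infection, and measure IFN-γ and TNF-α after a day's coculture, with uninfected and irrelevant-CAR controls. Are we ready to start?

The usual worry would be a reaction to mismatched tissue, but your cells share an inbred strain.

My concern is that you're reading a whole well and drawing a conclusion about one thing in it. When several things produce the same signal, the one you name gets overestimated. Biochemists do this when they weigh a mixed histone preparation and record it all as histone H3.

Your wells will contain infected cells and fresh virions, both bearing the antigen and both increasing with dose. Your controls would stay negative whichever was responsible, so weak cell recognition could look convincing.

Free virions are enough to elicit both cytokines through a glycoprotein B CAR, so make two additions first. Set up wells without fibroblasts, containing 50,000 T cells and purified virions at zero and 0.5–8 infectious units per cell. Compare specific-CAR, irrelevant-CAR and non-transduced cells at 24 hours. Then seek evidence from the fibroblasts themselves, by unpermeabilised staining and specific lysis. Until you have it, describe the cytokines as a response to antigen on cells, virions or both.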